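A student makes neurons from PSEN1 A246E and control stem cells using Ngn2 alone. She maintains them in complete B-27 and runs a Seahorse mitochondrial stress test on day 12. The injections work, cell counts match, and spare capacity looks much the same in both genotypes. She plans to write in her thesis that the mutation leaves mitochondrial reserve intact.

**How can such readings arise even if the mutants are vulnerable?**

Respiration reflects both genotype and growth conditions. The antioxidants in complete B-27 probably absorb stress that would otherwise erode the mutants' reserve, allowing them to match controls.

**What should she change?**

Above all, she should transfer every line to 2% B-27 minus antioxidants on day 5 and make this her main condition, renewing it every three days. She should assay on days 12 and 20. Neurons co-induced with miR-9/9* and miR-124 can show the loss at the earlier date, but hers may need the later one. Her endpoint remains maximal divided by basal respiration, after subtracting the rotenone/antimycin A rate from each.

**What would justify a conclusion?**

The evidence is limited and other groups' findings conflict, so she needs parallel complete-B-27 wells at both ages. She should also rule out cell loss and delayed maturation, and score CellROX-positive neurons for corroboration. A deficit confined to the depleted medium would indicate vulnerability when antioxidant support is reduced.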